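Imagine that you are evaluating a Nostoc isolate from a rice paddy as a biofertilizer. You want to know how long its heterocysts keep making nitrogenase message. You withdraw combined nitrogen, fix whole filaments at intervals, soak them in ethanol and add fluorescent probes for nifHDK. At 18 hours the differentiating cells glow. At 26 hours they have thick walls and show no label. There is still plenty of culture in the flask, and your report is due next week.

Keep harvesting from that flask, through about 48 hours and at several times along the way. The ability to label a heterocyst can disappear and then come back. In ethanol-permeabilized Anabaena, expect labeling up to roughly 20 hours, a gap at around one day, and signal again at around two. The likely reason is that a fresh envelope seals tightly and loosens with age. Stop at the first blank and you may report silence in cells full of message.

When you find a late positive, resist calling it a newly formed proheterocyst. Look in brightfield. A thick envelope together with weak pigment fluorescence marks a mature cell, whereas weak pigment alone marks a developing one. Count the labeled fraction of each kind at every harvest.

Then hybridize a ribosomal RNA probe to see whether probes get in, and measure nifHDK in extracted RNA. You need these checks because the explanation is an inference, and your Nostoc may keep a different schedule or never recover. Remember, too, that cells which regain signal may not represent all mature heterocysts.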